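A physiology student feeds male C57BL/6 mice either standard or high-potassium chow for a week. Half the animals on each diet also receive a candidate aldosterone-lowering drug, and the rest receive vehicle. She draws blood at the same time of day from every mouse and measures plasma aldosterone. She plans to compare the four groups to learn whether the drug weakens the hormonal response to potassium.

Intact mice of both sexes raise aldosterone on a high-potassium diet, although isolated adrenal fragments appear to induce Cyp11b2 after a brief, small potassium step only when they come from females.

**1. When would choosing males undermine a potassium experiment?**

It would do so when mouse adrenal fragments are moved from 3 to 5 mM K+ for 90 minutes. Female tissue roughly doubles the transcript, but the limited evidence suggests that male tissue offers no induction to inhibit.

**2. Does that concern apply to this student?**

No. Her stimulus is dietary, and the glands remain in living animals with their blood supply, nerves and hormonal inputs. Males respond under these conditions, so she has no reason to replace them.

**3. How should she analyze the results?**

She should proceed with a two-way analysis of diet, drug and their interaction, taking logarithms of aldosterone if the spread grows with the mean. The vehicle groups show the normal potassium response, and the interaction tests whether the drug changes it. Her conclusion will apply to male mice.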